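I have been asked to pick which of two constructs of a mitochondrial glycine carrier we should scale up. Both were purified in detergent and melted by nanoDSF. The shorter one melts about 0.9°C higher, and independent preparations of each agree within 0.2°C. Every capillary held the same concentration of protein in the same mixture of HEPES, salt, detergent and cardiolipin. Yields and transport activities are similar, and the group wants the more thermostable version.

I will recommend the shorter construct, reporting the difference in mean melting temperature with its uncertainty across preparations. A gap this small would worry me if it came from adding glycine or alanine and was offered as evidence of recognition. At 10 mM, those can lift even unrelated carriers by roughly 0.5–1°C, and I would then need to test carriers with other known substrates. Here, no amino acid went into the capillaries, and only the construct changed. The direct comparison answers the question, so we can scale up, expecting a modest gain.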